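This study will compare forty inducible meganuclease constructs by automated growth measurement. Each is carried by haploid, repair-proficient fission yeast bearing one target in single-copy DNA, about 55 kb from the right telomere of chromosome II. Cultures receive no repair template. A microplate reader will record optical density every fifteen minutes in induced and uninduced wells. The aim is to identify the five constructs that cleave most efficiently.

The usual first analysis would rank constructs by growth inhibition. We will not rely on it at this position. Cells can shed a nonessential tip, degrade roughly 20 kb inward to a repeat, and acquire a new end by recombination. The target is then gone and arrest is slight, so strong and inactive constructs could give almost identical curves.

We will first check for essential genes distal to the target and for repeats shared with chromosome ends, searching inward to the first essential gene. Because evidence for this rescue covers only one terminal locus, we will also pilot active and inactive enzymes. Cleavage in the first hours will be measured by qPCR across the target, normalized to an uncut locus.

The primary comparison will use a target moved to lys1, between essential genes and without nearby flanking direct repeats. Once killing is verified there, we will rank growth inhibition relative to uninduced and no-site wells. Finalists will be confirmed by induced divided by uninduced colony counts, normalized to the no-site strain. Ties at maximal inhibition will be retested with weaker induction.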